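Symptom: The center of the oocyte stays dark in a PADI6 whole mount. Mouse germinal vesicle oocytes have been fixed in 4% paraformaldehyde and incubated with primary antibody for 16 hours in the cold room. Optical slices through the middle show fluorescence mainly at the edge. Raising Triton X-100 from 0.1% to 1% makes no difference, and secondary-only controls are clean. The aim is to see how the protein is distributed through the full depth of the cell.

Start again with fresh oocytes and apply the primary promptly, for just one hour at room temperature. Although a dark center suggests poor penetration, lattice proteins can develop this false pattern through time elapsed after paraformaldehyde fixation. Extra detergent or a warmer overnight incubation will not cure it, and overnight storage before staining also causes it.

1. Fix for 30 minutes, rinse, and treat with 0.5% Triton X-100 for 30 minutes.
2. Rinse three times, five minutes each, in PBS supplemented with 1% BSA and 0.5% normal serum.
3. Move directly into the one-hour primary, rinse, give an hour of secondary, rinse, and mount.
4. Check that edge intensity divided by interior intensity is about one, omitting the nucleus.

If you need a break, take it after the primary, with cells in buffer at 4 °C. When a long primary is unavoidable, fixation in 10% neutral buffered formalin recovers only part of the interior signal.

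Experience varies among labs. Verify the diagnosis by seeing whether a night in buffer before the short stain brings the dark center back.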